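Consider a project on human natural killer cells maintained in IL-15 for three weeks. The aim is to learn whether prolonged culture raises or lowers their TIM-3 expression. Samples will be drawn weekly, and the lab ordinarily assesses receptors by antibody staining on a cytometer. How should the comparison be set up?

Reading dimmer staining as lower expression could mistake a change in location for a loss of protein. The design follows from what each assay counts.

A cell contains an exposed amount E and an internal amount I. Intact-cell staining reports E. A blot lane containing N cells reports N × (E + I). Dividing by its actin band gives a value proportional to (E + I)/A, where A is actin per cell.

Thus E can fall without E + I falling, and the actin ratio can rise merely through a drop in A. Holding N constant isolates the total per cell.

Opposing surface and actin-normalized trends occur in human CD8+ T cells expanded in IL-2 after CD3/CD28/CD2 activation. For natural killer cells in IL-15, they are a possibility to test.

Divide every weekly sample, surface-stain one portion, and immunoblot equal cell numbers from the other. Report surface, total per cell and total per actin individually. If the first two move together, use flow to follow the direction. If they diverge, keep both assays throughout the project.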